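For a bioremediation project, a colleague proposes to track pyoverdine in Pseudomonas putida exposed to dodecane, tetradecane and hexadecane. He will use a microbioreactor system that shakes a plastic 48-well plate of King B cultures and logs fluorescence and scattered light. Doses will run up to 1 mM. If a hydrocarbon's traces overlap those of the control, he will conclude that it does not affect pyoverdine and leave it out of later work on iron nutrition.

These microbioreactors are plastic wells of King B, and they would supply the only evidence for excluding a compound. In a related species, P. aeruginosa, at least one strain shows no response to certain plasticizers in King B microplates, although 1 mM lowers its pyoverdine by about 20–80% in M9 succinate flasks. Whether this extends to P. putida, alkanes or this instrument is unknown. With only three compounds and later work at stake, it is worth finding out.

Good oxygen transfer in the instrument would not settle the matter, because aeration is merely one proposed cause of that discrepancy. I suggest the following additions.

1. Retest each negative hydrocarbon at 1 mM in M9 succinate, with 5 mL in a shaken 50 mL Erlenmeyer flask. This is the essential change.
2. Start triplicate flasks and triplicate M9 succinate wells from the same inoculum, each with matched solvent controls. The run will then test the instrument too.
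3. Include TXIB at 1 mM. This plasticizer is active in P. aeruginosa flask cultures, which makes it a sensible candidate for a positive control here.
4. Measure both formats offline in the same way, dividing supernatant A405 by culture A580. Calculate treated-to-control ratios within each format.
5. Carry cell-free blanks for every compound and review the absorbances separately. Alkane droplets could add turbidity and resemble inhibition, while aggregated cells make A580 untrustworthy.
6. Adopt M9 succinate wells for routine screening only if reductions appear in flasks and the wells reproduce every one at a similar size. If nothing responds in either format, the wells have not been validated, and future negatives still need flasks.

I support the project with these additions. He should keep all three hydrocarbons until the flask run is complete, then report any remaining negatives as having no detectable effect at 1 mM in shaken M9 succinate flasks.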